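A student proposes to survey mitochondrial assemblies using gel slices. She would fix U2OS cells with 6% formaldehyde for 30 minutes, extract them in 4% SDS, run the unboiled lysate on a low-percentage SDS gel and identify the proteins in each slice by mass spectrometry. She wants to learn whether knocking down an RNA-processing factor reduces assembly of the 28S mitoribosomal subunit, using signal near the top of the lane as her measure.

**1. Would an absence of 28S proteins from the top slices demonstrate an assembly defect?**

It would not. On a size-exclusion column, 28S proteins from ordinary U2OS cells given this fixation and extraction appear only as monomers, and Complex I proteins mostly do. Her gel starts from the same kind of lysate, so she should expect the same trouble even in control cells.

**2. What would tell her whether a gel readout is usable?**

She would need to immunoblot a 28S protein in fixed and unfixed control lysates, leaving crosslinks unreversed, and see fixation move it to high mass. A shifted tubulin or MICOS band would not answer the question. Many complexes, MICOS included, stay joined in the very samples where 28S proteins run singly.

**3. How should she measure the effect of the knockdown?**

She needs a preparation that keeps the control particle whole. Rescue by a different formaldehyde dose is unproven, whereas native size-exclusion chromatography resolves the subunit well. She should extract unfixed control and knockdown cells natively and compare their 28S peaks on that column.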